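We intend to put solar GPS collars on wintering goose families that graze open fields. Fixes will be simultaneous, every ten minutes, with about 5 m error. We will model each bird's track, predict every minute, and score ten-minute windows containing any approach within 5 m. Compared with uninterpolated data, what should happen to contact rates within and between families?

Fixes lost under vegetation are the common worry, but open fields give you a clear sky.

More relevant is that members of a moving unit will be reconstructed independently, then tested for a proximity no greater than the noise. Each reconstruction wanders a little in its own direction, which can open gaps that were never observed.

Between families, I would expect new links. Within them, I suspect that some rates will drop, making young birds seem more independent than they are. Such drops occur among wild pig group-mates, probably from separate smoothing, but I cannot give you their size, or promise them, in geese.

Check each pair's daily rate against its raw rate using those ten-minute windows, because lost contacts can outweigh new ones even when any close minute counts. Keep the tallies for relatives and non-relatives apart, and look at where the model places two birds whenever their fixes were within 5 m. If it separates family members, present their raw rates next to the modelled ones.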